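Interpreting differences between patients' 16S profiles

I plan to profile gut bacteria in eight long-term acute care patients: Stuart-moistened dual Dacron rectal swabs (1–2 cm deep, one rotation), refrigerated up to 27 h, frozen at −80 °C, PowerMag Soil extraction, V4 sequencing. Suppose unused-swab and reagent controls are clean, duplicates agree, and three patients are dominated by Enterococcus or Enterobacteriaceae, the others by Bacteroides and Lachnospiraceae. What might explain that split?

Let's start with what the swab touches. At 1–2 cm we are sampling the anal canal, picking up faecal residue, mucus and perhaps some skin. Could three swabs simply have missed the faecal community? Agreeing duplicates wouldn't exclude that, since both heads sample the same spot. But a skin-heavy sample should be rich in Staphylococcus and Corynebacterium, or perianal anaerobes such as Finegoldia and Anaerococcus. Enterococcus and Enterobacteriaceae are gut organisms. Sampling near the oxygenated mucosa can enrich them somewhat, but it would have to turn a small minority into the majority while losing Bacteroides and Lachnospiraceae, which the same technique recovered in five other patients. That is unlikely to explain the split.

Could they have grown while waiting? Both groups tolerate oxygen, but Stuart medium is non-nutritive and refrigeration allows little growth in 27 hours. Going from 1% to 50% would take roughly six or seven doublings, and anaerobes that die still contribute DNA. We can set that aside, and the clean controls likewise argue against contamination from swabs or reagents.

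Now we think about the patients. Long-term acute care often involves repeated broad-spectrum antibiotics, severe illness, tube feeding and acid suppression. When anaerobes are depleted, competition for nutrients and inhibition by short-chain fatty acids weaken, allowing antibiotic-resistant enterococci or Enterobacteriaceae to take over.

Our likeliest reading is therefore a real difference between patients: three have disrupted, dominated gut communities, probably from antibiotic exposure, while five retain more typical anaerobic communities. We should compare recent antibiotics, especially those active against anaerobes, along with length of stay, feeding route and diarrhoea. Eight patients can suggest a cause but won't establish it. Total 16S qPCR would give a rough indication of whether domination reflects overgrowth or depletion, and selective culture would show whether the dominant organisms are resistant, which V4 sequencing cannot tell us.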